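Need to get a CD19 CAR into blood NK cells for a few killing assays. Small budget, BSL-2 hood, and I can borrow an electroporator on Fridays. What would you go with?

I'd electroporate CAR mRNA. It often gives over 50% expression with good viability, and lasts long enough for killing assays. Plasmid is cheaper but kills many primary NK cells. Buy ready-made CD19 CAR mRNA for a few runs, or make capped, polyadenylated RNA from a T7 template if you can share a kit.

Isolate NK cells by negative selection on Monday or Tuesday and culture in 500 IU/mL IL-2 or 10 ng/mL IL-15. On Friday, wash out the serum and use roughly 5 to 10 µg of mRNA per two to five million cells in 100 µL of electroporation buffer. Start with the instrument's NK programme, pulse immediately after adding RNA, and transfer into warm medium with cytokine. Spend the first Friday comparing a few settings with GFP mRNA.

Plan on Saturday assays, since expression is usually best within 24 hours and fades considerably by Monday. Stain for the CAR that day, then run four-hour killing at effector-to-target ratios from 5:1 to 0.5:1 against NALM-6 or Raji. Include mock-electroporated cells from the same donor and ideally CD19-knockout targets, because NK cells kill without a CAR too.

If you later need weeks of expression, use a baboon-envelope lentivirus or RD114 retrovirus on expanded cells, with biosafety approval. Thickening the medium to about 3 centipoise with methylcellulose for the 24-hour transduction can cheaply make that vector go further, though check the gain against ordinary medium. Standard VSV-G lentivirus transduces NK cells poorly either way.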